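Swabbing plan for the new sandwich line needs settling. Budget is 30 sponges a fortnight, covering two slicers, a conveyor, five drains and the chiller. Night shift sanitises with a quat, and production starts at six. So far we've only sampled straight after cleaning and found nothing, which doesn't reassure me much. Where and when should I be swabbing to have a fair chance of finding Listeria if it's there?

Move most of your swabbing to at least three hours into production, when movement and water have worked Listeria out of niches that look clean at six. I'd split the 30 like this:

1. Take ten from the slicers during production, five each, covering the blade, guard, carriage, seals and underside.
2. Take five from the running line's conveyor during a safe stop, including rollers, scraper, belt joint and frame.
3. Sample all five drains during production, doing these last.
4. Take four in the chiller, from the drip tray, door seal, wet floor and trolley wheels.
5. Keep three for roving sites such as squeegees, boots and puddles.
6. Use three before start-up on dismantled equipment, to check cleaning.

Use sponges in a neutraliser that handles quats, such as Dey-Engley or Letheen, because carryover could explain your negatives. Scrub about 30 by 30 cm where possible, use small swabs for crevices, and get them chilled to the lab within 24 hours. Request enrichment for Listeria species, since any of them flags a suitable niche.

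Agree beforehand what happens to product after a food contact positive, including whether to hold it. Rotate days and shifts. After any positive, swab around it, strip and clean, then resample until you have three consecutive negatives.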